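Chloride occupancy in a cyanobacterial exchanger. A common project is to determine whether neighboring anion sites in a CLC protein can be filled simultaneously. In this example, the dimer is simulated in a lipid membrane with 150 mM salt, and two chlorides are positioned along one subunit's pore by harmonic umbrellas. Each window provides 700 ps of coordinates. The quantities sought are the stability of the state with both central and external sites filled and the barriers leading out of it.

Calculate the two-ion map separately for each rotamer of any slowly turning residue whose backbone binds the ions. Such a side chain can reshape the landscape without contacting chloride. When it is left free, brief windows capture its rotamers in unequilibrated proportions, and a true minimum can appear as a slope several kcal/mol uphill. Overlap along the ion coordinates gives no warning.

To find the residue, display side-chain torsions against time for each window, covering everything that lines the sites, including backbone-only contributors. Select torsions that seldom change basin or that vary with occupancy. Those changing many times per window require no treatment. In CLC-ec1, the relevant angle is χ1 of F357, with basins near −160° and −70°. This picture derives chiefly from short runs with a single force field, and the second basin lacks direct structural support, so confirm the choice in the homolog's trajectories.

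For each basin, impose a uniform dihedral restraint on all windows, using the least stiffness that suppresses transitions. Control the two axial positions independently, with centers 0.5 Å apart and force constants of 20 kcal/mol/Å². Process each series through WHAM alone.

Next, determine the free energy along the torsion for empty, singly occupied and doubly occupied sites. Windows 10° apart at 20 kcal/mol/rad² are a starting point, and unsampled barriers call for stronger springs. Initiate the series from each basin, since dependence on the starting point exposes poor convergence. Expect the preferred basin to vary with occupancy, which is why crystallographic starting coordinates are insufficient.

State the rotamer alongside every map, because each has an independent zero. An equilibrium surface requires either a third biased coordinate for the torsion or the combination W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. The weight pₛ is the population of rotamer s at a reference ion configuration z₀, and Wₛ is its map freed of the restraint's within-basin bias.

Lastly, test for consistency. A rotamer that stabilizes double occupancy must itself gain stability when both sites are filled.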